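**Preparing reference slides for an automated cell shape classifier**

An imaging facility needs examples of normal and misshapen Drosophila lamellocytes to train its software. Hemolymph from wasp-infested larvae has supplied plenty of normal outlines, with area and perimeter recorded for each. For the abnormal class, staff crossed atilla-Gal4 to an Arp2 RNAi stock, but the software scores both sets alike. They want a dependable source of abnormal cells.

**Cause:** Losing Arp2/3 or WAVE deforms plasmatocytes but leaves lamellocytes looking normal. In addition, atilla-Gal4 is relatively weak and starts only at differentiation, which risks incomplete knockdown.

**Remedy:** Change both driver and target. Cross Tep4-Gal4 (Bloomington 76750) to frl, Rac2 or Cdc42 RNAi at 25°C to obtain stellate cells, and to luciferase RNAi for the normal class. Despite its progenitor reputation, this driver is stronger in lamellocytes than atilla-Gal4.

Bleed infested third instars, rejecting prepupae. After one hour of spreading on glass coated with 0.5 mg/ml concanavalin A, fix the cells and label them with phalloidin and anti-Atilla. Stellate cells should have lower circularity (4π × area / perimeter²).

**Verification:** On frl slides, Frl staining should be largely absent from lamellocytes and retained in adjacent plasmatocytes. Atilla staining should match the controls.

**Cautions:** Driver strength is judged from reporter brightness, so confirm depletion for any new target. If lamellocyte yield drops, progenitors may need the gene, and a later driver is worth trying.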